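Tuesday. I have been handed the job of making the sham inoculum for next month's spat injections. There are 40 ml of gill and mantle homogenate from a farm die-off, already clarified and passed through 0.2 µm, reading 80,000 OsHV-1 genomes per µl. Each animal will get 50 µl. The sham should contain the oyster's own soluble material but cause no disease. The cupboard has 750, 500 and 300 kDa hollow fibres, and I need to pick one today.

I should start with 500 kDa and accept its permeate only after injecting susceptible spat, alongside feed and seawater controls. Virion size tempts me towards 750 kDa, but that can let roughly a twentieth through, including infectious particles. My full dose is 80,000 × 50, or 4 million genomes, so the sham could carry 200,000 and be about as deadly as the feed. Support for 500 kDa is limited, which makes my own survival check essential. If that permeate kills more spat than seawater does, I will try 300 kDa and retest.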